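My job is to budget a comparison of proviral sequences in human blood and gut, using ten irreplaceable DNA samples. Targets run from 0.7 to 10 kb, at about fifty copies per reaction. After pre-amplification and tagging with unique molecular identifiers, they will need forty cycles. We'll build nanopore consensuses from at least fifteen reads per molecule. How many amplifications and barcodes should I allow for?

Raw nanopore errors would worry most people, but fifteen reads per molecule should give about 99.9% consensus accuracy.

The budget really turns on whether unequal competitors can share a long, repetitive process. The quick way to decide is to invent a rate for each and raise their ratio to the number of steps. That makes the answer extremely sensitive to numbers nobody measured, and assumes that pausing to restore the starting conditions would change nothing.

If I pencil in 1.8 per cycle for short proviruses and 1.5 for long ones, I get an excess of about 1,500-fold. I would then order three size fractions for everything, tripling the work and losing molecules at each separation. To afford that, I'd probably cut the independent reactions, which are my only evidence that a sequence was present more than once.

But the calculation badly overstates the problem when PCR is split into purified rounds. Four rounds of ten cycles provide enough DNA for nanopore ligation and keep the range from 0.7 to 10 kb. New reagents and the removal of primer artifacts are probably responsible, though the mechanism is unproven.

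I'll therefore budget six unfractionated reactions per sample, which means sixty barcoded products and 240 ten-cycle PCRs. Each round gets LongAmp Taq, ten-minute extensions at 65°C and a 1.0× bead cleanup, with 10 µl of the 30 µl eluate seeding the next. I'll add a small limiting-dilution set for comparing lengths, and request money for fractionation only if long products prove to be missing.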